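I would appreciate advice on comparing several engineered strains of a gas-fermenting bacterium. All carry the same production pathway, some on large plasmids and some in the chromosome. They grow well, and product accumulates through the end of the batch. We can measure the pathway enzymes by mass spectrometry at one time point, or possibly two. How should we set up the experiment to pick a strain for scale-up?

Most people would start with a mid-exponential harvest because it is reproducible. However, strains with similar early enzyme levels can diverge by stationary phase, and plasmid expression can drop even under selection. Those late changes may distinguish your best producer, so give early stationary phase priority.

1. Run a pilot recording optical density, pH and product for every strain. Use the intended vessel, because bottles and fermenters plateau at different densities.
2. Schedule the main harvest for each strain's entry into stationary phase, before density falls. Maintain the gas supply so that starvation does not dictate the timing. Put a second harvest, if affordable, in early exponential growth.
3. Match the pH regime and, as far as resistance allows, antibiotic exposure. Differences in either can distort the comparison.
4. Collect 15–50 mL from each of three cultures per strain, taking more from thin cultures. Chill, pellet at 4,000 × g for 10 minutes at 4 °C, and store at −80 °C. Retain the supernatant for product measurements.
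5. Use peptide standards to obtain nanograms of each enzyme per microgram of soluble protein. Total these by operon and across the pathway, since one weak operon can hide in a healthy sum. Include a native carbon-fixation enzyme as a benchmark that may itself change.
6. With two harvests, calculate retention = late abundance ÷ early abundance. A result clearly under one means that expression is fading. A late sample alone cannot separate this from expression that was always weak.
7. Test low expressers for plasmid loss or deletions. If you choose a plasmid construct and later integrate it, repeat the comparison.

The evidence behind this schedule is sparse and correlative, and the cause of the decline is unsettled. Applying it between two plasmid strains is an extrapolation. Check your ranking against final titers, and choose by titer when they differ.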